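Dear colleague,

Read hastily, falling manganese in a hydroponic tank suggests hungry plants. Yet much of the missing metal may never enter them, possibly because it precipitates or microbes oxidise it. You learn the true uptake by analysing the plants themselves.

Similarly, a strong polymer signal in washed cellulose suggests successful chemical grafting, though it can come largely from separate particles caught inside. Chemists must remove those before measuring. Each mistake assigns everything measured to a single destination, which brings me to your plan.

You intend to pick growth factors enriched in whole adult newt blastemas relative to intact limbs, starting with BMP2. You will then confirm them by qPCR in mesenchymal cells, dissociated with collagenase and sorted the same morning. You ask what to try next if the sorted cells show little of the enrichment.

Your candidates come from a total, but your confirmation examines one component, which will fall short if others supplied the signal. Sorting is like analysing the plants, and the discarded blood resembles those particles. By blaming dissociation, you could spend months chasing expression that mesenchyme never had. Unlike stray polymer, though, this extra component may be doing something in the regenerate.

Newt red cells are nucleated, can express BMP2, TGFβ1 and matrix metalloproteases, and can build up in adult blastema vessels. Other groups' results are mixed, so test this explanation before adopting it. Assay whole blood and, if it is positive, microscopically verified pure erythrocytes, with controls omitting reverse transcriptase. Then locate the transcripts by in situ hybridization at the same stage. If they lie in red cells within vessels, keep the candidates and report that source.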